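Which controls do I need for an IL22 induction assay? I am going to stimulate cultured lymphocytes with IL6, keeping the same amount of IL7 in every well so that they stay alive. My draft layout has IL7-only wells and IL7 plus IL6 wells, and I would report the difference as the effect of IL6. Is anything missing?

You also need those two conditions without IL7. Holding it constant cancels only what it does independently of IL6. In the mouse T cell line EL4, IL7 produces no IL22 response on its own but makes the IL6 response bigger, and your layout would assign all of that increase to IL6. How far this carries over to other lymphocytes, or to cells kept long term in IL7, is unsettled, so test the cells you will use.

Wash them and plate vehicle, your maintenance dose of IL7, 10 ng/ml IL6 and the combination. Run a positive induction control in both backgrounds. At 24 and 48 hours, measure IL22 with a calibrated ELISA and divide by the number of viable cells. Now see whether the combination minus IL7 exceeds IL6 minus vehicle.

Look at survival before interpreting that comparison. If it is poor without IL7, leave IL7 in and state that your result applies in its presence. With healthy cells and matching effects, use your original layout at that dose, on a per-cell basis. With a larger effect in IL7, carry both arms forward and report each.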